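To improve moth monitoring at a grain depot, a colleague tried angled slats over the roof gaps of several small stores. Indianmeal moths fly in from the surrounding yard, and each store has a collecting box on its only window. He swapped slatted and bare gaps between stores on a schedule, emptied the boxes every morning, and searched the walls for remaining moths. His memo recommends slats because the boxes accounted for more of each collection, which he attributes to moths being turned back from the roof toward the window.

The memo offers a mechanism before establishing that the boxes caught any more moths. Call the box count B and the wall count W. The quantity B/(B+W) grows whenever W shrinks proportionally more than B, even when both decline. Slats that kept moths out could therefore look just as successful as slats that redirected them. Swapping stores deals with differences between buildings, but leaves this ambiguity untouched, as does a significance test on the proportion.

First, he should return to the daily records and set out B, W and their sum per store-night under each arrangement, one species at a time.

Second, he should fit a count model to each, with store and date included, to obtain slatted-to-bare ratios and confidence limits. His claim of better capture rests on the ratio for B.

Third, he should take the change apart using the pooled counts: odds ratio of the proportion = box ratio / wall ratio. As a matter of arithmetic, an unchanged box catch and a halved wall count double the odds.

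Fourth, he should let the pattern write the sentence. More boxed moths with a steady or larger sum make redirection reasonable. Similar or fewer boxed moths with barer walls mean that the proportion rose because fewer were found in the store, and improved capture is unproven. If the sum also dropped, hindered entry is a candidate, though arrivals were never observed.

If he also scores the boxes against stores without boxes, he must inspect those counts, because slats can change that baseline as well. The performance he quotes should come from the arrangement the depot really uses, and should state that escaped moths are excluded.

The evidence for this concern is thin, comes from mosquito huts and varies among research groups. He should test it against his records, remembering that broad confidence limits can conceal a true improvement.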